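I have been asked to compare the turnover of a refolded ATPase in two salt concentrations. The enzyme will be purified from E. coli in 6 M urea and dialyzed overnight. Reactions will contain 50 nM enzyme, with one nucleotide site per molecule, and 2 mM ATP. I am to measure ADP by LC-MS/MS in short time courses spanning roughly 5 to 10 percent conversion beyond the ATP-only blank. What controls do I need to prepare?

Urea purification followed by mass spectrometry reminds me of Synechocystis PspA, which can show a little ATP and ADP after refolding even when nobody has added any. If I were interpreting product at or below the protein concentration, I would need extracts of enzyme that had never seen ATP, along with buffer blanks.

So how much product will I be working with? Five percent of 2 mM is 100 µM ADP. With every site filled, the enzyme could deliver only 50 nM, which is two thousand times less. Trace contamination from the extraction or the instrument could not explain 100 µM either. That amount is also far beyond what fresh ATP should yield by itself during a short incubation. Neither source of stray nucleotide could change this comparison, so there is no reason to spend enzyme on another extraction.

I will prepare an ATP-only blank for each salt concentration and time point, subtract its ADP, and divide the slope of each corrected time course by the enzyme concentration.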